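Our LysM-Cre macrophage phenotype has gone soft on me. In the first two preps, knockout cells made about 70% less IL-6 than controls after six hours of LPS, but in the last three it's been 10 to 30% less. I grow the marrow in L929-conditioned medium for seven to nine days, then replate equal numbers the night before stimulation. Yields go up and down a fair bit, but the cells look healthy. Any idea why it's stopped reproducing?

My best bet is variable deletion. LysM-Cre is often incomplete in marrow cultures and increases as macrophages mature, so changing culture length and L929 potency could explain both the phenotype and the yields.

- Measure deletion by western or genomic qPCR in leftovers from strong and weak preps. If it tracks the IL-6 effect, you have your answer.
- Standardize on one L929 batch or 20 ng/ml recombinant M-CSF, fix the seeding density and harvest day, and check F4/80 and CD11b.
- If deletion is consistently good, titrate one LPS lot from 1 to 100 ng/ml with sex-matched littermates, since saturation can hide a difference.

If deletion stays patchy, treat flox/flox cultures with TAT-Cre or move to an inducible Cre.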